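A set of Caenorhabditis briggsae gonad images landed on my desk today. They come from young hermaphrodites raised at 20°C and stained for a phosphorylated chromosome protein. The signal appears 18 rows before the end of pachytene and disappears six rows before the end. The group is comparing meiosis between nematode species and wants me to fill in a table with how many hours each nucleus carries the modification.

The images give me a distance of twelve rows, and I need a speed to turn that into time. Borrowing one row per hour from C. elegans would give 12 hours, but that rule fails at these positions even in C. elegans. Its nuclei travel at about 1.2 rows per hour in early prophase, 0.79 from 20 rows before pachytene ends, and 0.57 over the last 12. The same band there would last 6 ÷ 0.79 + 6 ÷ 0.57, or about 18 hours. An error that large could pass for a species difference.

I don't know that C. briggsae slows by the same amount, so I need local measurements. EdU would be a poor tool, since it marks a broad population that spreads further before reaching my band. This is my plan:

1. I'll obtain or make a line with Dendra2-tagged histone H2B in the germline, and match its age and temperature to the stained animals.
2. I'll check that the narrowing to two nuclei per row marks the end of pachytene in this species, and count back from there.
3. In separate worms, I'll photoconvert about three rows with 405 nm light, centered on row 18 or row 12.
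4. After about 10 hours of recovery, I'll divide each band center's displacement by the elapsed time. Each region needs at least five gonads, plus biological replicates.
5. I'll divide the rows in each segment by that segment's speed and add the times. There is no treatment lag to include.
6. I'll count total pachytene rows at the ages when these nuclei enter and leave the band, and give fractional positions against both lengths.

Until then, the table should say twelve rows, with the duration marked as uncalibrated.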